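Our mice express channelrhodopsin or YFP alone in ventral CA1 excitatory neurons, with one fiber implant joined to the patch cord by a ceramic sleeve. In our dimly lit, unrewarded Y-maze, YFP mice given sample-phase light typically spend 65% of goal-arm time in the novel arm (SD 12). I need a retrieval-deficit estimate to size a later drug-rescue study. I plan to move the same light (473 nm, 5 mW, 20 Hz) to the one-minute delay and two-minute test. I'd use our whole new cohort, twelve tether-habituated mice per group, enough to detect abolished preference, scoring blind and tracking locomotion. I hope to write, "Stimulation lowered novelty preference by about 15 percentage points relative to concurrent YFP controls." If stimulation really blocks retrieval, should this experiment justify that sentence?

The proposed sentence depends on two numbers: stimulated mice falling to about 50%, and concurrent controls staying near 65%. If both hold, twelve per group with an SD of 12 gives a little over 80% power, with a 95% interval of roughly ten points either side of the difference.

A complete retrieval block should supply the first number. Tether habituation, blind scoring and locomotor tracking address the obvious disturbances, and heating from 5 mW of pulsed light should be small and shared by both groups.

The second number is less secure, because it was measured with light during the sample phase. Blue light is also a visual stimulus, and ceramic sleeves can leak it. No shielding is mentioned, so in a dim maze each mouse may carry a conspicuous 20 Hz flicker on its head. Previously, any flicker ended before the choice. Now it would begin after encoding and continue throughout the test, where it could distract the mouse, obscure distal cues or make the familiar arm look new. With no reward, relative novelty is what drives the preference, so controls could drift toward chance.

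The YFP group would share this disturbance, which protects against wrongly crediting it to channelrhodopsin. It does not preserve the effect size, however, because memory failure only brings preference down to 50%. If controls fell to 58%, for example, a complete block would yield eight points, and power would drop to about 35%. The whole cohort would then have been spent on an ambiguous result and a poor basis for sizing the rescue study. That decline is only a risk, but the sample-phase data cannot exclude it.

As planned, therefore, a real retrieval block might not justify the sentence. I recommend covering the sleeve and implant junction with opaque material, then testing separate YFP mice with the exact delay-and-test illumination. Commit the new cohort only once that control preference looks close to 65%.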